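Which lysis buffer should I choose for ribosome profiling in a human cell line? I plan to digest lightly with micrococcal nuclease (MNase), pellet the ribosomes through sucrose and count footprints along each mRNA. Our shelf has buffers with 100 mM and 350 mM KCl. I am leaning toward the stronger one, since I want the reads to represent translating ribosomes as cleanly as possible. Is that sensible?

Best answer: Take the 100 mM buffer. Salt is present while the nuclease works, so it is part of your digestion conditions, and raising it as a wash can backfire. In U2OS cells with sucrose cushion isolation, mild MNase digestion leaves more reads in 3′ untranslated regions (3′UTRs) at 350 mM than at 100 mM. They can reach roughly a fifth of mRNA reads, and heavier digestion lowers that share. The fragments travel with ribosomes, but their counts alone do not demonstrate translation.

Results differ between labs, so test your own line. Divide the cells before lysis into mild digestion at 100 mM, mild at 350 mM and heavy at 350 mM. For samples under 1 ml at room temperature, mild means 100 U for 40 minutes and heavy means 600 U for 2.5 hours. Isolate ribosomes identically and sequence duplicates.

If either change cuts the 3′UTR share by more than the duplicates differ, adopt it. Then use the same salt, detergent and digestion for every sample you compare.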